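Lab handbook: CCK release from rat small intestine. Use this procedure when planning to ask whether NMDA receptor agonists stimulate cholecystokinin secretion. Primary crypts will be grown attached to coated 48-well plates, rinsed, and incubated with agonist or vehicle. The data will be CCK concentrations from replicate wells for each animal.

1. Reserve spare wells before choosing a buffer. Omitting Mg²⁺ unblocks NMDA receptors, but can rapidly detach established adherent gut crypts, so check for this in our rat cultures.
2. Rehearse the entire assay at 0 and 1.2 mM MgCl₂, alongside wells left in warm medium. Match temperature, pH and handling, since these could also cause losses.
3. Count identical fields before and after, because CCK readings alone cannot reveal missing crypts.
4. If both buffers retain crypts, verify viability and secretion and omit Mg²⁺. If both lose more than medium, correct the handling and repeat.
5. If only Mg²⁺-free wells suffer, return to 1.2 mM throughout and titrate through 0.6, 0.3 and 0.1 mM to reduce the block.
6. Do not assume success. This remedy is a first attempt with no proven safe minimum, and leftover Mg²⁺ can conceal working receptors.
7. Adopt the lowest level that maintains attachment, viability and basal release. If that is 1.2 mM, try modest KCl depolarization, with matched KCl controls because it stimulates secretion itself.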